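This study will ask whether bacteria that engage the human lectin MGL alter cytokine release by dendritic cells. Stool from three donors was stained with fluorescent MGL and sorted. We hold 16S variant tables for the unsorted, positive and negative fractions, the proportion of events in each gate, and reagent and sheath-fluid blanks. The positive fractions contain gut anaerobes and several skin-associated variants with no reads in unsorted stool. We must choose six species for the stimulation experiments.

The panel will be drawn from two lists. Deleting everything missing from stool could remove useful species, because sorting concentrates rare binders, and even a cell introduced during handling may bind MGL.

Variants detected in all inputs, and above 0.1% in at least two, will be ranked by the donor mean of f × p / u. Here f is the positive proportion of events, p is positive-fraction abundance, and u is input abundance. We will check that scores do not track u.

Variants undetected in inputs but recurring across positive fractions, including the skin organisms, will be listed without scores. They will lose priority if similarly abundant in blanks or negative fractions of matched cell number.

We will culture candidates from both lists, since neither has an established success rate. Flow cytometry will cover the sorting concentration and a titration, with unstained and antibody-only controls. Entry to the panel requires inhibition by 100 mM GalNAc and, separately, 10 mM EGTA.

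Second-list members will be described as binders detected only after sorting, without implying gut residence.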